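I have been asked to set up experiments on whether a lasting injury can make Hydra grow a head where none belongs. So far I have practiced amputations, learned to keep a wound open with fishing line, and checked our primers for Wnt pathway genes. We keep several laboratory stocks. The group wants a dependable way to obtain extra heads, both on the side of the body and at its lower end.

The usual choice would be AEP, for its transgenic lines, with Wnt induction as an early sign of success, but that could leave me with no ectopic heads at all. Wnt genes rise in AEP, Basel and 105 alike, while only the last two make ectopic oral structures. I will start with Basel and judge by anatomy.

I need to remove the head and foot just before impalement. For side heads, I will leave the line across the middle of the column for 12 hours. For aboral heads, I will leave it lengthwise for 12 hours and then amputate the oral half, because a regenerating oral end suppresses the opposite wound. Four days after injury, I will count each animal's ectopic tentacles.

Trimmed, transversely impaled Basel will serve as my positive control and impaled intact animals as my negative control. An immediate-withdrawal group will show what duration contributes.

The strain evidence is thin and covers only transverse wounds, so I should try our AEP beside Basel before ordering reporters.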